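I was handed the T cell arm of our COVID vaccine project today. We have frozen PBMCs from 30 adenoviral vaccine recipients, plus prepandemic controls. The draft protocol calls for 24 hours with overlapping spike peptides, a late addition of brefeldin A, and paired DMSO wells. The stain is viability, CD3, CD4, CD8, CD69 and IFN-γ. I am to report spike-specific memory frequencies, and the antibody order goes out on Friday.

A cell can make IFN-γ in a peptide well without recognising any peptide. By 24 hours, IFN-γ from memory T cells has drawn in MAIT, γδ and NK cells, and these can dominate the positive events.

Would my controls warn me? DMSO wells and prepandemic samples largely lack the initiating response, so the extra signal would look just like vaccine memory. CD69 rises on bystanders too.

CD8 worries me most. Supposing MAIT cells fill 4% of that gate and a tenth respond, a true 0.1% becomes 0.96 × 0.1% + 0.04 × 10%, or about 0.5%.

I will ask to harvest at eight hours. In case that is impractical, I am ordering Vα7.2, CD161 and TCRγδ antibodies. From live CD3+ singlets, I will drop γδ cells and Vα7.2+CD161-high cells, and only then gate CD4, CD8 and IFN-γ. The remaining CD4 and CD8 populations will be my denominators, and DMSO gets identical gates before subtraction. I will also check that stimulation does not shrink the MAIT gate, which would suggest escapees.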